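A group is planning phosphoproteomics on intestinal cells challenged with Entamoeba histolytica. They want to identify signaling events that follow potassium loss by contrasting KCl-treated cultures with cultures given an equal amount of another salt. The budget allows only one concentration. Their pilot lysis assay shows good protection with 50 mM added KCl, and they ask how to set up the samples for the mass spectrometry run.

Sodium and choline also protect, so each salt follows its own curve: killing = B + (100 − B)/(1 + (c/IC50)^h), for added cation c, plateau B, slope h and midpoint IC50. At high c, all approach their plateaus, and the intended contrast can vanish.

For similarly shaped curves, symmetry in log concentration puts the widest gap halfway between midpoints, at c = √(IC50 of KCl × IC50 of the strongest control).

Therefore, first titrate all three chlorides twofold across 1.5–50 mM. If KCl is reliably most potent, and half-molarity potassium sulfate matches it, prepare the samples at that calculated concentration.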